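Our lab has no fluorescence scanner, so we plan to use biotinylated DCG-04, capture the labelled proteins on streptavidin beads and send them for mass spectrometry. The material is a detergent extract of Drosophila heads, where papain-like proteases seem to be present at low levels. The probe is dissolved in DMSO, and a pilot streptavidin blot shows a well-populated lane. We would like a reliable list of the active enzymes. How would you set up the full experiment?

The most useful change comes before the beads. Standard DCG-04 carries an ethyl ester beside its epoxide, whether the tag is biotin or a dye. In extracts with few targets, this form can attach to many other proteins. Harsh washing will not remove covalently tagged bystanders, and they will appear on your list. Use the free acid, whose carboxylate probably guides it into the active site, as in E-64.

1. Make the acid on the day. Mix one volume of 1 mM probe in DMSO with eight volumes of water and one of 100 mM NaOH. Let this solution, now 10 mM NaOH and 10% DMSO, react for one hour at room temperature. Do not let it run on, as the epoxide is vulnerable to base.
2. Adjust the extract to 50 mM sodium acetate, pH 5.5, and 2 mM DTT. Divide it, and expose one half to 10 µM E-64 for 30 minutes.
3. Add 10 µl of hydrolysed probe per millilitre to both halves. This supplies 1 µM probe and only 0.1 mM NaOH, which is easily buffered.
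4. Allow an hour of labelling at room temperature.
5. Heat a small portion in reducing SDS sample buffer for a streptavidin blot.
6. Remove free probe from the remainder by desalting or protein precipitation, then capture, wash, digest and analyse both halves identically.
7. Report proteases whose recovery falls with E-64.

Before paying for the analysis, blot equal amounts of extract labelled with each probe form, with and without competitor. Include a lane without probe, because naturally biotinylated proteins will show up regardless. Targets of the biotinylated acid have been confirmed in malaria parasites, but its advantage over the ester is only qualitative, and fly enzymes may differ.

Proceed if the acid keeps the competed bands and thins out the rest. A time course can help with weak signals. Should the competed bands be lost, have the probe's mass checked, since correct hydrolysis removes 28 Da.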